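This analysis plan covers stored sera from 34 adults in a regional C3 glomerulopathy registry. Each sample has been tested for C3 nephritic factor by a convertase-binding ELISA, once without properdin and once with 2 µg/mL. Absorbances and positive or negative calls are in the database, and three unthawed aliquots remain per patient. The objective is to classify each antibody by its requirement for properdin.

Labeling every double-positive sample independent would misclassify properdin-inhibited antibodies, which often still bind above cutoff at this subphysiological concentration. We will therefore assign subtypes from hemolytic convertase stabilization with and without a properdin inhibitor, scoring each condition against its own healthy donor cutoff after control lysis reaches background. Activity in both conditions will mean independent, only with properdin dependent, and only without it inhibited. Binding titrations from zero to beyond 4 µg/mL properdin will provide support only, since their thresholds are unvalidated. Samples with only the existing ELISA will remain undetermined.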